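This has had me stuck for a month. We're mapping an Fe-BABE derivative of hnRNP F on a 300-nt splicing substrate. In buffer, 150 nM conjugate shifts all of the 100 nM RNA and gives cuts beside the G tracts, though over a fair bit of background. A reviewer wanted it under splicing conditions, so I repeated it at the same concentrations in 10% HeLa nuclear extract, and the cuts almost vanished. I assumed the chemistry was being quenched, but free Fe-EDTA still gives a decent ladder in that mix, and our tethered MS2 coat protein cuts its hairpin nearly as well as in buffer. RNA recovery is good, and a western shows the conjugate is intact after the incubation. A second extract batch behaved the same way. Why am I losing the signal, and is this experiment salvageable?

Most likely, you have too little conjugate to compete with endogenous hnRNP H and F for the G tracts, and yes, it should be salvageable. Both are abundant in HeLa extract and recognise the same sites, while you have only 1.5 conjugates per RNA to cover several tracts. A dose that shifts all the RNA in buffer can fall well short in extract. Your Fe-EDTA and MS2 controls argue strongly against quenching, but MS2 has no comparable rival for its hairpin.

The other candidates are that extract RNA and protein partners are soaking up the conjugate, or that ATP-dependent complex assembly displaces it.

I'd first keep your 100 nM RNA and 10% extract and titrate conjugate at 0.15, 0.5, 1 and 2 µM, since you may need roughly a tenfold excess over RNA. You can also drop the RNA to 5 to 10 nM, if detection allows, but the ratio of conjugate to endogenous protein matters most, so lowering RNA alone won't rescue it. With enough conjugate, the map may even be cleaner than in buffer, probably because extract proteins cover weak sites. Check by comparing each cut's intensity relative to a mock-conjugated, cysteine-free control, with and without extract.

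Compare prebinding for ten minutes with adding conjugate last, and cleave about 2 and 15 minutes after mixing. Cuts that return with more conjugate, or appear after prebinding and then fade, fit competition or sequestration. If they survive only in ATP-depleted extract, remodelling is responsible, and you should map early time points.

To check occupancy directly, UV crosslink to labelled substrate with and without extract, then immunoprecipitate through your protein's tag, if it has one, and separately with an hnRNP H antibody. Replacement of your protein by H supports competition.

If more conjugate isn't enough, deplete F and H with antibodies or immobilised G-tract RNA, then add conjugate back to roughly the endogenous level. Check depletion by western and run mock-depleted extract alongside. If extract RNA is the sink, try micrococcal nuclease followed by EGTA, though only as a diagnostic because it damages snRNPs.

For the reviewer, include 1 mM ATP and 20 mM creatine phosphate and confirm that the substrate actually splices in your final mix, since 30 to 40% extract is more usual and will compete harder. Include a G-tract mutant and unconjugated protein, especially given your background in buffer. If cleavage stays too weak, present the buffer map with site-specific crosslinking in extract to show that the same tracts are occupied.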